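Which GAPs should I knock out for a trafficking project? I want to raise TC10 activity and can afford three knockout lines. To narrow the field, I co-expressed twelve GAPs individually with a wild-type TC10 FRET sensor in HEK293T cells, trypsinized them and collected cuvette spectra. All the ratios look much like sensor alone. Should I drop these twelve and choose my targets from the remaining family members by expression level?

Your ratios reflect how much sensor is GTP-bound at the moment of reading, after everything the harvest has done to it. In HEK293T cells, overexpressed TC10 sensor is almost fully active during attachment and sinks to baseline upon trypsinization. Even a strong GAP would then resemble sensor alone, so dropping those twelve could discard your best targets.

Repeat the screen on attached monolayers, using a bottom-reading plate reader or ratio imaging. Include active and inactive mutant sensors, p190RhoGAP as a positive control and Rap1GAP1 as a negative one. Subtract a sensor-free blank and take R as acceptor over donor emission. For sensor alone, (R − R_inactive)/(R_active − R_inactive) should be near one, and p190RhoGAP should lower it. Add a trypsinized set to confirm the explanation, since it rests on limited evidence. Otherwise, save suspensions for finding GEFs, where starting low helps.

Choose knockouts from candidates that lower R across at least three independent transfections. Overexpression hits may act indirectly, and the knockouts will still have to establish whether the endogenous proteins matter.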